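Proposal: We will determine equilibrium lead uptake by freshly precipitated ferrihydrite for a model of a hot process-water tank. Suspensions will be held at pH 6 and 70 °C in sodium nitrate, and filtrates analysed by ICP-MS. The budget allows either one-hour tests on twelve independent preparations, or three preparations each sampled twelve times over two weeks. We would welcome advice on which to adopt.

Review: The sorbent here is a metastable phase, kept under conditions that encourage it to convert. Such a material can bind a solute within minutes and then surrender some as its original surface disappears. Warm ferrihydrite ages into hematite and goethite, which generally have less surface area. Lead might be expelled, although some could be trapped instead. If release dominates, all twelve one-hour tests could agree, and the model would still underpredict dissolved lead.

Where the solid transforms, a short test cannot be assumed to err on the safe side. Copper uptake by the framework ZIF-8 can slip by a fifth to a quarter from a repeatable 30-minute value, probably through weak binding and collapse. That isn't seen everywhere, and neither its size nor its timing transfers to an iron oxide, but it is good reason to check.

Adopt the two-week design. Sample at 10 and 30 minutes, at 1, 2 and 6 hours, and on days 1, 2, 4, 7, 10, 12 and 14, filtering immediately. Accept a plateau only when several final points agree, and continue if they drift. Report any maximum as transient, and identify the final minerals by diffraction.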